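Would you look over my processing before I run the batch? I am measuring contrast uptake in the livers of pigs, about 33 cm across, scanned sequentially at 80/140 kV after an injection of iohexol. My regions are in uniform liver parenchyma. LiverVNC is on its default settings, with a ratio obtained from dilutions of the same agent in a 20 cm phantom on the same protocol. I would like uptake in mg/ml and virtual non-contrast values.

Your signal arises because the iodine in iohexol attenuates much more strongly at 80 kV than at 140 kV. LiverVNC takes a head-sized iodine ratio, adjusts it for the animal's size, and uses it to separate contrast from tissue.

That adjustment causes trouble when the target is calcium, whose ratio changes less. Ratios can go up with size in sequential scans and down with split filters, so calcium work requires measuring the trend. At abdominal size, the correction can leave about a fifth of the calcium unremoved in the former and saturate values either way in the latter.

You are measuring iodine, and your ratio came from a head-sized phantom. Those are exactly the conditions the correction assumes, so go ahead with it switched on and keep your present ratio.

Run the batch, place your regions away from large vessels, and export the mean iodine concentration and virtual non-contrast HU. Use consistent region placement and contrast timing when comparing pigs, and report the values without further size adjustment.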